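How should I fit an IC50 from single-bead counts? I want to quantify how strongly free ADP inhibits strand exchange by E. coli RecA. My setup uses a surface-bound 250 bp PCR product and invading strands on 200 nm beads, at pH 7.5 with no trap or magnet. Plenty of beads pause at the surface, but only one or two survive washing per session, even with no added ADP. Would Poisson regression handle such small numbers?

No regression will help until your uninhibited reaction rises above background. Short blunt targets hardly exchange under those conditions, so your survivors may be nonspecific.

Give the anchored strand 35–40 exposed bases at each end, both complementary to the invader. Here, hybridize a 176-mer to the center of your 5′-anchored 250-mer, leaving 37 per side. Purify the hybrid on a gel so that naked anchors cannot trap beads. Stable capture should reach roughly 10–20% of encounters, versus around 1% without RecA. Support for those figures is limited, so verify that gap before titrating.

At every dose, count pauses over 200 ms and wash-resistant tethers. Fit the proportions binomially to p = b + (p₀ − b) / (1 + (dose/IC50)^h), where b is background, p₀ is uninhibited efficiency and h is the slope. Repeat using only tethers that move like full duplex, since those are your products. Omit ATP regeneration throughout this titration, because it would consume your ADP.

Your IC50 may partly reflect annealing at the tails. If you need initiation on blunt DNA, use pH 6.5, expect about 5%, and triple the encounters.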